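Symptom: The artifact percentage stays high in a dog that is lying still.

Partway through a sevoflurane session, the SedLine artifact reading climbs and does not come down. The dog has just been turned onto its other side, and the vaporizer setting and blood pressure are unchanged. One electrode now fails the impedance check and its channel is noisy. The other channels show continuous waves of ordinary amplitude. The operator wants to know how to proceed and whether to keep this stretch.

Treat this as an electrode fault. High artifact in a motionless dog can come from heavy suppression, which SedLine sometimes flags when the trace is nearly flat, muscle activity is low and impedance is acceptable. Such stretches belong in the analysis. Here, the working channels show continuous activity, so the cortex is not heavily suppressed. A failed impedance check just after turning points to a disturbed contact.

1. Follow the affected lead from the dog to the connector, and free it if it is trapped or taut.
2. Reseat the electrode, or replace it if it is bent or damaged.
3. Secure the cable with enough slack for further turns.
4. Repeat the impedance check, and confirm that the noise clears and the artifact reading falls. If the fault persists, try another lead or cable.
5. Mark the interval from the turn to the repair, exclude its processed values, and record the duration and reason.

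The artifact reading gives no reason to change the anesthetic dose. Continue to judge depth from clinical signs and routine monitoring while the contact is restored.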